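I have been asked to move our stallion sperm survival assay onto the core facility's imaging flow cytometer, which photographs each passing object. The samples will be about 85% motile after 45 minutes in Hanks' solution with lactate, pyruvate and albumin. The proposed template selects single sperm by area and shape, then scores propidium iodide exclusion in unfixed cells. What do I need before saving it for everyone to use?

I need to know whether the objects scored represent the whole tube. In conventional flow cytometry, this stain puts viability some 20–30 percentage points under motility for highly motile stallion sperm in this medium. The suspected reason is that living cells stick together and fail the single-cell gate. If that is right, my shape filter could discard them too.

I will therefore count motility on the same control that I run, and browse the rejected images for clumps. A live percentage clearly below the swimming percentage cannot be correct.

If I see that, I will try the remedy that works in conventional cytometry. I will stain with LIVE/DEAD fixable red for 30 minutes in darkness, fix in 2% paraformaldehyde and wash. Then come 10 minutes in 1% Triton X, another wash and dispersal in Accumax. Dim cells count as alive, and I will compare them with motility again.

If there is no shortfall but plenty of clumping, I will run both preparations before choosing. If there is neither, I will save the template as proposed.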